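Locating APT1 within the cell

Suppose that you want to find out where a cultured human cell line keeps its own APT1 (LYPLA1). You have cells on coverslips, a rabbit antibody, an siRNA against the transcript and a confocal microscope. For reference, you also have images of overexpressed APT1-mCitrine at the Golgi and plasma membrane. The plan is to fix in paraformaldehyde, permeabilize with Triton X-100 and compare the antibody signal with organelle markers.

What an APT1 stain shows can depend on how the fixed cells are treated. Bench experience suggests that Triton will miss the endogenous protein, whereas antigen retrieval with SDS and heat reveals mainly mitochondrial staining in HeLa and HAP1 cells. The reference images are a poor guide, because the C-terminal mCitrine tag causes their Golgi and plasma membrane pattern.

Laboratories do not all obtain the same result, so begin by comparing the two treatments.

1. Prepare control and APT1-depleted coverslips for each treatment.
2. Fix in 3% paraformaldehyde for 20 minutes at 37°C, and quench in 50 mM ammonium chloride for 10 minutes. Wash three times in PBS after each step.
3. Give one set 5 minutes in 0.1% Triton.
4. Give the other set 30 minutes in 5% SDS, 10 mM Tris base and 1 mM EDTA, pH 9.0, trying room temperature first. Then heat the plate at 95°C for 5 minutes with the coverslips submerged.
5. Wash three times and block overnight in 0.5% BSA in PBS.
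6. Apply rabbit anti-APT1 (Abcam 91606, 1:500) with mouse anti-TOM20 to mark mitochondria, followed by secondary antibodies. Allow 30 minutes at room temperature for each incubation, and wash three times after each.

Count a signal as specific only if it disappears on depletion. Keep Triton if it gives such a signal, and adopt retrieval if only retrieval does. If neither does, confirm expression and depletion by blot, then try another antibody. If both do but their patterns disagree, settle the location by fractionation, loading by cell equivalents to measure each compartment's share. Equal protein loading measures only enrichment.

When the comparison is impossible, use retrieval with TOM20 and call the location provisional. Otherwise, assign APT1 to the compartment that the specific signal supports.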